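When mouse thyroid is injected into the spleen, finely minced pieces of about 0.2 mm disappear within a month, while pieces of 0.5–0.7 mm survive with intact follicles. Mincing finely to help oxygen reach every cell, then injecting through a fine needle, can therefore cost you the graft. Results differ between labs, so check this in your own setup, but the best bet today is 0.7 mm pieces through a 20G needle.

This is not a like-for-like comparison, because the small pieces also go through a narrower, 26G needle. Mincing may damage too many follicles, or small pieces may be sheared, held back in the needle, or washed out of the spleen. Large pieces and a wide needle are a sensible choice under either explanation. Expect blood supply to reach 0.7 mm grafts in about two days.

The following procedure is workable, though moving the spleen and using hyaluronic acid are not shown to improve survival.

1. One week before grafting, move the spleen under the skin with its vessels intact.
2. Cut the thyroid into 0.7 mm pieces. This is a practical ceiling set by spleen thickness, and is not shown to beat 0.5 mm.
3. Suspend 1.5 mg of tissue per mouse in 75–100 µL of 0.75% hyaluronic acid.
4. Inject through a 20G needle and check for bleeding. If it occurs, first try 0.5 mm pieces through a 23G needle.
5. Allow four weeks; follicle counts dip at first, then rise until about week eight. In thyroidectomized recipients, expect normal serum T3 and T4 within four weeks; a fall after splenectomy confirms that the graft supplies them.
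6. Cut serial spleen sections, count intact follicles every 50–75 µm, and look for necrosis.

Anyone setting up this method should inject equal masses of 0.2 and 0.7 mm pieces through the same 20G needle, confirm delivery in some animals on day one, and count follicles in the rest at four weeks. Pieces missing on day one point to delivery or retention, later loss of only the small pieces points to size, and similarly high counts mean fine mincing is acceptable with that needle.

This guidance covers genetically matched, GFP-labeled mouse thyroid in spleens moved under the skin. Without immunosuppression, mismatched grafts are rejected within about ten days. Check before relying on this guidance for autologous grafts, sizes between 0.2 and 0.5 mm, or other tissues, sites or species. Oxygen diffusion still limits thick tissue, so smaller pieces remain reasonable where blood supply returns slowly or graft centers become necrotic.

By default, cut 0.7 mm pieces and inject them through a 20G needle.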